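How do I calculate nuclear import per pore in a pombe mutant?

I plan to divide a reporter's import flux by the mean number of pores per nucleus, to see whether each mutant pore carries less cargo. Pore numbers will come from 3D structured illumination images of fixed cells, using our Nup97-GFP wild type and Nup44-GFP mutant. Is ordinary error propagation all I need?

Best answer: Fix the denominator first. Strains with different nucleoporin tags give reproducibly different counts under those imaging conditions, and any such gap would feed straight into your flux per pore.

Put Nup44-GFP in both backgrounds and use those strains for the import assay too. Whether tags change real pore numbers or only their detection is still open.

Image both genotypes in every experiment, at matching cell cycle stages and with unchanged detection settings. Then calculate:

Relative density = (count/area) ÷ that experiment's mean wild-type density.

Relative flux per pore = (mutant flux per area ÷ wild-type flux per area) ÷ mean mutant relative density.

Estimate uncertainty from independent experiments.

Missed pores inflate flux per pore. Simulations put the shortfall near 10–30%, increasing with density, so it needn't cancel between genotypes. Compare any density change with total nuclear GFP fluorescence per area in unreconstructed images, and don't interpret a fall confined to counts as pore loss. Repeat a key result with another marker and its own wild type. Start by building the matched pair.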